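It is easy to declare a reaction finished because its starting material has gone. In heated fermentation broth, however, canadine is mostly consumed many hours before its product, berberine, levels off. The balance probably waits in partly oxidised forms.

It is equally easy to equate preserved structure with activity. Mouse retrovirus cores can remain intact in solutions that, for unexplained reasons, support little DNA synthesis. Both judgements confuse a prerequisite with an achievement.

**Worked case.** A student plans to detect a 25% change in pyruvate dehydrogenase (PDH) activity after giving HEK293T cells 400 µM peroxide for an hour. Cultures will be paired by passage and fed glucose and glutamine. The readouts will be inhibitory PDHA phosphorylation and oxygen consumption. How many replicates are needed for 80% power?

The calculation would rest on surrogates, and repetition cannot expose a failure that a surrogate doesn't register. Phosphate loss corresponds to consumed canadine or surviving cores. Extra replicates might simply make a false activation statistically convincing.

Unlike the berberine case, the surrogate here can get even the direction of change wrong. Reversible oxidation of three cysteines on the DLAT subunit can depress PDH activity even as phosphorylation declines, while glutamine use boosts respiration. Because laboratories report differing outcomes, the student should first pilot a direct activity assay, using mitochondria isolated with phosphatase inhibitors in reductant-free buffers. She should normalise to protein, estimate the standard deviation of the paired differences, and calculate replicates from that, using a two-sided test.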